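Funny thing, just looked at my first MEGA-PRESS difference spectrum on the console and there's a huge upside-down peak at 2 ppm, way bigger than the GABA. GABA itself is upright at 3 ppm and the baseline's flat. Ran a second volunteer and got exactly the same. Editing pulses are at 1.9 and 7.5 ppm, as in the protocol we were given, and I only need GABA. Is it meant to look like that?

Yes, it's meant to look like that. The upside-down peak is NAA. Your 1.9 ppm editing pulse also suppresses the nearby NAA signal at 2.0 ppm, while the 7.5 ppm pulse leaves it alone, so subtracting edit-OFF from edit-ON gives a negative peak. It dwarfs GABA because NAA is far more concentrated and gives a sharp singlet.

With upright GABA at 3 ppm and a flat baseline in both volunteers, there's no reason to change the protocol. As you carry on, a few things will help:

- Export the raw data with individual transients (Siemens TWIX, Philips data/list or GE P-files), so that frequency and phase drift can be corrected before averaging.
- Collect a short unsuppressed water scan from the same voxel, plus a T1 image, for tissue-corrected values.
- Fit the data in Gannet or Osprey, both of which expect the negative NAA. You should also see co-edited Glx near 3.75 ppm.
- Report your result as GABA+, because roughly half of the 3 ppm peak comes from co-edited macromolecules with these settings.

If your session includes fMRI or diffusion, run MEGA-PRESS first, since gradient heating causes frequency drift that degrades the editing.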